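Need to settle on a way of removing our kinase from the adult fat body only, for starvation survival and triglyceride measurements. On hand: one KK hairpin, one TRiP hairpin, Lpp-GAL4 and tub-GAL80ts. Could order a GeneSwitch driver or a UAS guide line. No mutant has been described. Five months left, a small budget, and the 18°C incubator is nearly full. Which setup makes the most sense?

Use Lpp-GAL4 with tub-GAL80ts and run both hairpins separately. You already own everything, and agreement between two non-overlapping hairpins is good evidence. Only the crosses and developing progeny need to be cool, so one tray may do.

1. Combine the driver and GAL80ts into one stock, allowing six to eight weeks. Meanwhile, cross Lpp-GAL4 alone to each hairpin and check knockdown by qPCR on abdominal carcasses, aiming for about 70% or better.
2. Check the KK line for the 40D insertion by PCR, since it can cause phenotypes by misexpressing tiptop. Cross the driver stock to the KK host strain and to a TRiP mCherry or luciferase hairpin at the matching site as controls. Include hairpins without driver too.
3. Raise the crosses at 18°C at matched density, allowing about three weeks. If space runs out, a steady 20 to 21°C often works, but use UAS-GFP to check for larval leak and good adult induction.
4. Keep adults cool for about five days while the larval fat cells clear, then shift to 29°C for seven to ten days. Confirm knockdown under these conditions.
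5. Starve about 100 flies per sex and genotype on 1% agar, 20 per vial, counting deaths at least three times daily. Keep all groups at the same temperature.
6. Measure triglyceride in five or six samples of five flies, fed and partway through starvation, subtracting free glycerol and normalizing to protein. Males are simpler because ovaries carry lipid.

That leaves time for two or three independent rounds.

GeneSwitch is the better choice if you can't find any reliably cool space, but the common S106 driver also expresses in gut, can leak, and needs controls for RU486 itself. I'd order the guide line only if a hairpin fails or the two disagree, since it needs Cas9 and more stock building, and editing polyploid fat cells may be incomplete. Decide that from the early qPCR, while there's still time.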